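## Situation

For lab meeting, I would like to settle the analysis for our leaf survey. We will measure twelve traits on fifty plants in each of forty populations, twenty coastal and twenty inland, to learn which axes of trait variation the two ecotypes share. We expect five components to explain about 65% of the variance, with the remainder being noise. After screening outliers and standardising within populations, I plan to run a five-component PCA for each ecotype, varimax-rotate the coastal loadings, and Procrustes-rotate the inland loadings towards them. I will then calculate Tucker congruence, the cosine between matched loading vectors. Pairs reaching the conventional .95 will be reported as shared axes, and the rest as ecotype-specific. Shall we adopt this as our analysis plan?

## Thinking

With a thousand plants per ecotype and twelve traits, sampling error should be modest, provided the fifth component stands clear of the noise. Standardising within populations stops differences in population means from creating axes, and Procrustes rotation handles components that merely swap order or mix. None of those worries me much.

What needs testing is the step from a low congruence to an ecotype-specific axis. Each PCA finds a five-dimensional space. Varimax chooses coastal axes within that space for simple loadings, without regard to which directions the inland plants share. Procrustes then moves only the inland axes, so the coastal choice is never revisited.

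Suppose the ecotypes share exactly four dimensions, their fifth dimensions are perpendicular, and all have similar variance. If varimax happens to spread the coastal-only direction evenly over its five axes, each is four-fifths shared and one-fifth specific in squared length. Each matched pair then has a congruence of about .80. You would report no shared axes when four are identical. In this example, any axis with more than 5% of its squared length in the specific direction fails, so quite mild mixing does the damage.

Varimax might isolate the difference if it forms its own tidy cluster of traits, but nothing you describe guarantees that. More plants would not help, and a lower threshold would still be judging the wrong axes. I am sure of the geometry, though I cannot tell how severe the effect would be in your data.

So I would keep the two PCAs and replace the rotation and classification. Take the two orthonormal sets of five eigenvectors and compute the singular value decomposition of their cross-product. This rotates both sets, giving pairs of directions ordered from most to least shared, with the singular values as their cosines. Because that matching is optimised, judge each cosine against the same-ranked value from repeated random reallocations of whole populations into two groups of twenty. Report closely aligned directions as the shared space and those falling clearly below that reference as divergent, using varimax only afterwards to interpret the shared part.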